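A feeble response can mean that something blocked the route. Lipid-deficient worms may remain arrested when fed a free fatty acid, yet develop on the same dose of its methyl ester. The presumed difference is how readily each form gets across membranes.

Similarly, cultured cells may receive no detectable lipid from donors across a fine-pored insert, yet take it up from the donors' unfiltered medium. The pores possibly exclude large carriers. In both cases, changing delivery uncovers the response.

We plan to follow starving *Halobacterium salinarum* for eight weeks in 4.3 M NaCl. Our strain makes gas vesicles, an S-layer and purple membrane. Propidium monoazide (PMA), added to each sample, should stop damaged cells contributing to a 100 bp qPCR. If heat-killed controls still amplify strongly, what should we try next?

Consider the route before heating harder. PMA is the cargo here, dead cells' DNA the destination, and the protein S-layer the probable obstruction, so deaths from starvation would be missed. Unlike an insert, this barrier belongs to cells that we must keep intact. Salt and short amplicons also limit suppression, so address all three.

1. Transfer cells to 2 M NaCl and 25 mM KCl, with 15% sucrose to support them.
2. Disperse the S-layer with 5 mM EDTA for ten minutes.
3. Add 50 µM PMA, allowing ten minutes of darkness and forty of blue light on ice.
4. Amplify about 580 bp. Without EDTA, even this length gives only about six cycles of suppression.
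5. Confirm at least ten cycles for killed cells and about zero for live ones, and check that starved survivors tolerate the preparation.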